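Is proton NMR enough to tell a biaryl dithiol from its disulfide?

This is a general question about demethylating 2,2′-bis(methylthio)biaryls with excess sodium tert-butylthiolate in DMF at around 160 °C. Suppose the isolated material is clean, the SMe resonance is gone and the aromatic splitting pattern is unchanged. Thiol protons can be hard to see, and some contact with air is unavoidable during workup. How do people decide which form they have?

You need a third candidate on your list. That treatment can remove a sulfur altogether and produce mainly the dibenzothiophene, perhaps because a new aromatic ring forms. It would show everything you describe, including no visible SH.

Start with a sulfur count from soft-ionization HRMS. Calling the substrate mass M, look for M − 62.019 (dibenzothiophene) as well as M − 30.047 (disulfide) and M − 28.031 (dithiol). Don't dismiss the lowest mass as a fragment without checking the bulk sulfur content.

Meanwhile, look at where the protons next to the biaryl bond resonate. If they are strongly deshielded relative to similar twisted biaryls, suspect the bay region of a flat dibenzothiophene. With substituents at 5 and 5′, they are easy to spot because their splitting is at most about 2 Hz.

Your original question matters once two sulfurs are confirmed, and reversible reduction to a thiol then points to the disulfide. I would favor ring closure under your conditions, but the evidence for it is limited, so measure each new product.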